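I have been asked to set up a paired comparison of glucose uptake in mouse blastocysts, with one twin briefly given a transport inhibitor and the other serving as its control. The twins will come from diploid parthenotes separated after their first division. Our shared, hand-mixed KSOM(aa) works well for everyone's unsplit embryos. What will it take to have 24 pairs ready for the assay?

I need both twins to reach blastocyst, and everyone's unsplit embryos cannot predict that. Separated parthenote blastomeres develop erratically in home-made KSOM(aa), even where intact parthenotes and fertilized twins thrive. The unexplained failure is established in strontium-activated, latrunculin B-treated B6C3F1 eggs at atmospheric oxygen, so I will check our conditions.

I will begin with a commercial single-step human IVF medium, running ours against it on pairs from one activation, with sisters sharing a medium and intact controls included. Unless ours keeps up, I will switch. My own complete-pair yield, less handling losses, will set the egg count.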